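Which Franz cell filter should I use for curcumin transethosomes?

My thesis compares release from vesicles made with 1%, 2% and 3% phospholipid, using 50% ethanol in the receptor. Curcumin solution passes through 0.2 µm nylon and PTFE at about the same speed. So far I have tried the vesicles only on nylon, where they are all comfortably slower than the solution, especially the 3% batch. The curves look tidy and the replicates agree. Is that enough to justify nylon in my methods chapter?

Not yet. Your solution runs show how the filters treat free curcumin, but vesicles may stick to one material and imitate sustained release. The effect can be negligible at low lipid and severalfold at high lipid, enough to invert a ranking. Your comfortable gap could therefore come from the nylon itself.

The essential experiment is to put all three batches on both filters, with about six cells each. Whatever else you trim, keep the 3% batch. Include equally concentrated curcumin dissolved in the vesicles' own solvent. Soak the filters in receptor medium first. In yours, an hour can be enough even for hydrophobic PTFE.

Collect samples over roughly eight hours and compute Q = (CV + vS)/A, with C the latest concentration, V the receptor volume, v the aliquot volume, S the earlier concentrations added together and A the exposed area. Regress the straight stretch against the square root of time. The slope gives your rate, and squaring the x-intercept gives your lag.

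Save every filter. Snip it into ethanol, sonicate for 15 minutes and measure the curcumin. Do this for the solution cells too, because equal rates can conceal unequal binding.

Now divide the PTFE rate by the nylon rate for each donor and attach a confidence interval. If that ratio moves with phospholipid content by more than scatter explains, or the batches swap places, at least one filter is interfering. Rule out a filter that is slower, lags longer and keeps more curcumin. You want little retention and brief lags throughout, even if the solution ends up only modestly ahead. No universal thresholds exist, and the evidence is too narrow to assume PTFE will win.

Finally, look for phospholipid in the receptor, since leaking or disrupted vesicles could make a filter misleadingly fast. Your chapter should also say that the release order may not hold in skin.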